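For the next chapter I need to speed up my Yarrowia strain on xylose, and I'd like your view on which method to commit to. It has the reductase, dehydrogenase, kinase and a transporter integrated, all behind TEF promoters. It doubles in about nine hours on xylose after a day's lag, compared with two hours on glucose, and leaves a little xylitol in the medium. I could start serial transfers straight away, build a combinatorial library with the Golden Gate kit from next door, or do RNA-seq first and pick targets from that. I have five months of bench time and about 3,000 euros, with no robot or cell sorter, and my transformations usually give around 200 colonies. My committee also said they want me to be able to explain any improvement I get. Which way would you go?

Start serial transfers now. Growth is directly selectable, whereas 200 colonies limits a library and RNA-seq would mostly show the consequences of slow growth.

Run four lines in minimal medium with 20 g/L xylose, diluting 1:50 in late exponential phase and freezing weekly. After ten weeks, sequence the parent and two fast clones per line, budgeting roughly 1,500 euros. Check read depth, since your cassettes may amplify. Keep the last two months for rebuilding two or three recurring changes in the parent, which gives your committee its explanation.

Meanwhile, add extra copies of the kinase and dehydrogenase, separately and together, because the xylitol hints at a bottleneck after the reductase. Those three strains are your fallback if evolution stalls.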